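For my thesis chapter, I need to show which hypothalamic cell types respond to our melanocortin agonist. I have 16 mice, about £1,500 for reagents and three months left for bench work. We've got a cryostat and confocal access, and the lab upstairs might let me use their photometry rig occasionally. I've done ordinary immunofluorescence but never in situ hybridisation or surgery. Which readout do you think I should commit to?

Commit to c-Fos immunofluorescence with cell-type markers. It suits your skills and budget, whereas photometry needs surgery and samples one population at a time.

1. Validate antibodies on spare tissue first, prioritising c-Fos, oxytocin, vasopressin and POMC, from compatible host species.
2. Habituate the mice to injections for five days, since stress induces hypothalamic Fos.
3. Give eight agonist and eight vehicle in the early light phase, remove food and perfuse at 90 minutes.
4. Cut 30 µm sections into four series and count double-labelled cells blind, treating each mouse as one replicate.

Fos misses inhibition and includes indirect activation, so describe the cells as activated after treatment. Melanocortin receptors signal through Gs, which may not induce Fos in every cell type, so try phospho-CREB on spare sections if an expected population stays negative. Keep one series RNase-free at -80°C, because CRH, TRH and MC4R stain poorly and would justify a small RNAscope run through a core facility.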